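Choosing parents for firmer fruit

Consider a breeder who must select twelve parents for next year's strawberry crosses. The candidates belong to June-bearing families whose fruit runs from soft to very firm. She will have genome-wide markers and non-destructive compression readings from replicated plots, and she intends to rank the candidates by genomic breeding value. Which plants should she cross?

The customary ranking uses the readings alone, but these can carry a weak genetic signal. In such families, trained assessors' nine-point skin and flesh scores predict usefully where a compression tester does less well, although the methods correlate. Because this may not hold for every population or tester, she should compress and then score the same berries. For each trait, she compares broad-sense heritability and the correlation of genomic predictions with held-out genotype means. Unless the readings equal the scores on both, she should choose her parents from the skin and flesh predictions.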